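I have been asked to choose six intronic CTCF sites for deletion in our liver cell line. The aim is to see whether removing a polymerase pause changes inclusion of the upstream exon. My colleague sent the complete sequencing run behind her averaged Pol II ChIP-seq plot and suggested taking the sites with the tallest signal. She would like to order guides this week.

These deletions assume a pause, yet chromatin recovery alone can double or triple reads there. Before ranking anything, I'll profile matched input and ChIP at the CTCF sites and at position-matched unbound sites, then compare ChIP reads per input read between groups with Fisher's exact test. Equal ratios would leave me no evidence that tall means paused. If the CTCF ratio is higher, I'll check that sagging input isn't responsible, then require a sense-strand nascent RNA peak at each candidate before we order guides.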